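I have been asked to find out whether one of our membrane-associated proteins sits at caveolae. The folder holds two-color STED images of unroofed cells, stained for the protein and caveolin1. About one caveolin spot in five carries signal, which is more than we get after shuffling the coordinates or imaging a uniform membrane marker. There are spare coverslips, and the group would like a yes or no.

First I need to restain with clathrin as a third color in the same sample. Caveolae often adjoin clathrin coats, so protein on a coat's rim can blur onto them. Shuffling destroys that adjacency and a uniform marker lacks it, so neither control protects me. A true subset partner and a clathrin protein could each give one in five. I will score caveolae individually, separating those within roughly 100–150 nm of a clathrin edge, and vary this unvalidated cutoff. Signal must stay above chance at the distant caveolae before I say yes.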